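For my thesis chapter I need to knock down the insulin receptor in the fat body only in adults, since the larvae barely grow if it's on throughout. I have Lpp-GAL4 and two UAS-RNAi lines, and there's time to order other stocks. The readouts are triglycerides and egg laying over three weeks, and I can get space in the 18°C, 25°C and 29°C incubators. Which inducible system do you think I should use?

I'd use tub-GAL80ts with your Lpp-GAL4, which keeps your driver and avoids drug feeding. Rear at 18°C, let adults mature there for three to five days, then shift to 29°C. Avoid 25°C, where induction is only partial.

Egg laying declines faster at 29°C, so shift driver-only, RNAi-only and control-RNAi flies alongside, and supply young males regularly because the heat reduces their fertility. Sample weekly, and measure triglycerides without ovaries, since egg content would confound them.

Pilot both RNAi lines, checking for normal adult size after rearing at 18°C and for knockdown in abdominal carcasses after five to seven days at 29°C. If the adults are small, try a second copy of GAL80ts, since one may not fully repress a strong driver.

If controls lay too poorly by week three, switch to S106 GeneSwitch at 25°C with about 200 µM RU486. It also expresses in the gut and needs drug-fed controls.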